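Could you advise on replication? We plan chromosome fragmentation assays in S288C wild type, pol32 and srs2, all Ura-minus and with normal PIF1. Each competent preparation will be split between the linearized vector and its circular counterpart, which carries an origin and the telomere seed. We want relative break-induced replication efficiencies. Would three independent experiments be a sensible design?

Most people would worry about unequal competence, but splitting each preparation takes care of that.

Your control does resemble the test DNA, which raises the question of whether genotype affects both. A reference that drops in only one strain exaggerates that strain's performance. This is the trouble in pif1-m2, where a seed-bearing circle can give no colonies despite needing no repair, probably because of its telomeric repeats. Comparisons involving that mutant need a seed-free control for every strain.

Your strains have normal Pif1, however, and the circle works in wild type, pol32 and srs2. Go ahead with three independent experiments, each including all three strains. Use equal amounts of the two DNAs, such as 100 ng, and correct the counts for the fractions plated. Divide linear by circular colonies, then compare each mutant with wild type.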